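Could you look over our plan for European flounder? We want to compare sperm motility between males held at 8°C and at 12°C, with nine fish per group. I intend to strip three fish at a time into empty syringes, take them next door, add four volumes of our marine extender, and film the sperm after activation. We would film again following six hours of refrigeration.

I would move the dilution into the syringe. In cultured Senegalese sole, a few minutes' wait before dilution lowers motility and shortens refrigerated life, compared with collecting directly into modified Leibovitz. The benefit for flounder in your extender is unknown, but the change is cheap enough to adopt as your starting method. For both temperature groups, put 200 µl of extender in each syringe beforehand and draw 50 µl of milt straight into it. Chill it at once, and aim to make the first recording within half an hour.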